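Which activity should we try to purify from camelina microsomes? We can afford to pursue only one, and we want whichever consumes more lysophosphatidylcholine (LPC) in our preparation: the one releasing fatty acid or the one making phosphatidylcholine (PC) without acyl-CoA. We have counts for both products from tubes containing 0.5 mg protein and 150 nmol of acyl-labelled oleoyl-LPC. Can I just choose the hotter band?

Rerun the assay with no more added LPC than your membranes already contain, and choose afterwards. You supplied 300 nmol/mg, about twenty times the roughly 14 nmol/mg in safflower microsomes. Such a surplus can make fatty acid dominate where PC otherwise would, sending you after the wrong enzyme.

Start by running a camelina lipid extract on TLC. Convert the LPC band to methyl esters and quantify them by gas chromatography against an internal standard. Multiply nmol/mg by your 0.5 mg to get the pool per tube, E. Pick a dose, A, at or just under E, and use higher specific activity if counts are weak.

Sample over about 15 minutes at 30 °C. Include tubes at 0.5, 1, 2 and 5 times E, because the dose effect rests on little evidence and has no established threshold or cause.

Extract the products and run the plate halfway in chloroform/methanol/acetic acid/water (90:15:10:3). Dry it, then run it to the top in heptane/diethyl ether/acetic acid (70:30:1). Count diacylglycerol as well, since it probably comes from newly made PC. With oleoyl-LPC, leaving it out could cost you around a third of the transacylation signal.

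Call PC plus diacylglycerol counts T, and fatty acid counts H. Your deciding number is T/(T + H). Above one half, transacylation consumes more LPC than hydrolysis.

For the starting activity in your purification table, nmol PC is about T/(2S), where S is stock specific activity times A/(A + E). This assumes the resident and added LPC behave as one pool. Skip the correction and you will be about twofold low.

Before committing, digest the PC with phospholipase A2. With oleoyl-LPC, similar labelling at both positions supports transacylation, whereas about nine tenths at sn-1 points to leftover acyl-CoA. Also try choline-labelled LPC, which should label PC and glycerophosphocholine. Radioactive phosphocholine would suggest phospholipase C is making diacylglycerol.

This ranks the activities in your preparation, but gives neither their maximal rates nor their flux in living seeds.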